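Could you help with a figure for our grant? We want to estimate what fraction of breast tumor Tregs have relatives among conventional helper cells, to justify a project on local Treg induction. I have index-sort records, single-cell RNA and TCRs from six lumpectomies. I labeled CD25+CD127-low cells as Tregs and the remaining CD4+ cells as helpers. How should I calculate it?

Your "remaining" cells include the CD25+CD127+ population. In breast tumors, it can resemble activated Tregs and share many of their clones, which would inflate your estimate. Make it a third group. Evidence for this pattern is limited, so compare its FOXP3, CCR8, LAYN and CTLA4 expression with both other groups in each tumor. Then, per patient, sum the within-Treg frequencies of clones also found in CD25-negative helpers. Repeat for clones found in double-positive cells, and plot the two fractions side by side. Neither fraction proves induction or its direction.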